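Markers acquire the name "specific" from a limited set of tests, and may recognise other things elsewhere. CD14 is used to discard monocytes in cell analysis, at little cost in blood. In liver, it also marks some highly active T cells, so the same rule throws away a different share of each donor's response.

Similarly, the biosensor KB1691 is meant to report the signalling protein Gs, but responds to Gq/11 activation as well. With receptors that trigger both, it overstates Gs, and vehicle controls reveal nothing amiss. Neither error shrinks with repetition.

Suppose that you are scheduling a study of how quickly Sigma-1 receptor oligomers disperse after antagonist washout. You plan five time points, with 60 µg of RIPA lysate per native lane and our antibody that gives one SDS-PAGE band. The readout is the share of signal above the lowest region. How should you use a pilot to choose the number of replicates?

A replicate calculation presumes that you are counting the right thing, yet this readout borrows its proof of identity from another assay. As liver does for CD14, a native gel offers the antibody new things to mark. As with the sensor, they would add to the total. You could measure, very precisely, an apparent pool of oligomers that never disperses.

On these heavily loaded blots, treat the top band as probably non-specific, since it can persist in knockout cells despite clean SDS-PAGE. Unlike Gq/11, its source is unknown, so exclude it by position.

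1. Begin the pilot with wild-type and knockout lysates at 25 and 60 µg. The top should fade at 25 µg, but let the knockout decide.
2. Accept only regions absent from the knockout.
3. Confirm that three hours with 2 µM BD-1047 shifts signal from lower protomers (P) to middle oligomers (O).
4. Calculate O/(O+P) in each lane, and choose replicate numbers from its variation between independent cultures.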